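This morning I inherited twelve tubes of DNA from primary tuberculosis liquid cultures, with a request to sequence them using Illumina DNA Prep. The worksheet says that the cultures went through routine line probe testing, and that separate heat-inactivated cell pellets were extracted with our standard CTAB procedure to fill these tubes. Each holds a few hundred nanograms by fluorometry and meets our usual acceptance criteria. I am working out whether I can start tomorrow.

I would want a compatibility pilot if this DNA had come through a diagnostic lysis reagent. In that case, chemistry and yield can both mislead, since purified GenoLyse extracts work despite the alkali, while Xpert buffer extracts fail despite abundant measured DNA.

These tubes, however, came from separate pellets extracted with CTAB. They never met a diagnostic buffer, and this is our established route into DNA Prep. I can trust the usual acceptance criteria without extra precipitation or PCR screening. Tomorrow I will make the libraries as normal and run our routine checks.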